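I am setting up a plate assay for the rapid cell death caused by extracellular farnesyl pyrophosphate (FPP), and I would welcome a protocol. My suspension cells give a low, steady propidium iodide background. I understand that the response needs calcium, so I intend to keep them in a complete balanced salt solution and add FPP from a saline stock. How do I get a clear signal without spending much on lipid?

Your cells do need calcium, but it can arrive after the FPP. In a complete salt solution, FPP can precipitate as it enters the well, and the saline stock offers no protection against that.

After two calcium-free PBS washes, put 100,000 cells in each well in 80 µL of 0.9% NaCl with 2.5 µg/mL propidium iodide. Measure the baseline, mix in 20 µL of 5× FPP in saline, and leave the plate for 10 minutes. Then trigger death with 2 µL of 100 mM CaCl₂ per well, for about 2 mM. Mix, read every 30 seconds for an hour, and express the signal relative to baseline.

Cover 6, 9, 12, 18 and 30 µg/mL, since the response is steep, and keep the lowest reproducible dose. If your cells behave like P815, expect to need a third as much lipid or less. Neither FPP nor calcium should raise the signal alone.

How much of the saving comes from timing is unsettled, so include a saline row that receives calcium before FPP.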